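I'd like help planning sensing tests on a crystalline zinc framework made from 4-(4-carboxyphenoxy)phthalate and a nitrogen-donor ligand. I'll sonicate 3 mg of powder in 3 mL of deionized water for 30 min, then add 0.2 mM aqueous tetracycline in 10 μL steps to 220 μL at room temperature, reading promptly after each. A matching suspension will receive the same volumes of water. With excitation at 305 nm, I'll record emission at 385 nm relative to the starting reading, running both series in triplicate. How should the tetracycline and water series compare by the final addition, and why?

The additions bring each suspension to 3.22 mL, so dilution alone lowers the signal to about 93% of its starting value. Final tetracycline is about 14 µM. Water exposure, sonication and settling are shared by both series, and mixing before each reading keeps settling small.

Tetracycline chelates zinc, so it could conceivably dim the sample by dismantling the framework. However, only 0.044 µmol is added, against roughly 5 to 10 µmol of zinc in 3 mg of powder. Even complete one-to-one extraction would remove under about 1% of the metal, and prompt readings at room temperature limit attack further. Any acid from a hydrochloride salt is similarly scarce. Surface binding is plausible, but bulk destruction is not a likely explanation for substantial dimming.

Tetracycline also absorbs at both 305 and 385 nm. With rough absorption coefficients near 10,000 per molar per centimetre, absorbance at each wavelength will be around 0.1 to 0.15 in a 1 cm cell. That removes roughly a fifth to a quarter of the detected light. Energy or electron transfer to adsorbed tetracycline could add further quenching.

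The tetracycline series should therefore fall progressively and finish clearly below the water series, at roughly 70% of its starting intensity or lower, compared with about 93% for water. The framework should remain essentially intact, with the extra dimming arising from absorption of excitation and emission light plus any surface quenching. Absorbance readings at both wavelengths would allow those contributions to be separated if a mechanism is to be assigned.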